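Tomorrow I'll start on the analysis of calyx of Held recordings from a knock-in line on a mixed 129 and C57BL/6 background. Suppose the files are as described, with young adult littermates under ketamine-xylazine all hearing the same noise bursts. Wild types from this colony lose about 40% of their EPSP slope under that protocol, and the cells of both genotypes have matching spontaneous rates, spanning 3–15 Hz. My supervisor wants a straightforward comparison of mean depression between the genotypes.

A comparison like this runs into trouble when the controls hardly depress, as in fast-firing 129S2 × C57BL/6J F1 mice, or when fast cells dilute the larger depression of quiet ones. Neither applies to these files. Our own wild types lose about 40% under the very conditions I'm analyzing, so this background gives me ample depression to work with. The two sets of cells also fire at matching rates, all below 20 Hz, which leaves nothing to separate.

I'll do the ordinary analysis. With genotypes masked, I'll take each EPSP's maximum rate of rise, average it over the closing 50 ms of the first burst, and divide by that cell's average before the sound. One minus this ratio is the cell's depression. Then I'll compare genotypes in a model that groups cells by mouse.

My supervisor will get a plot of all the cells, the two means, and their difference with its confidence interval, and I'll read that difference as the knock-in's effect on sound-evoked depression in these cells.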